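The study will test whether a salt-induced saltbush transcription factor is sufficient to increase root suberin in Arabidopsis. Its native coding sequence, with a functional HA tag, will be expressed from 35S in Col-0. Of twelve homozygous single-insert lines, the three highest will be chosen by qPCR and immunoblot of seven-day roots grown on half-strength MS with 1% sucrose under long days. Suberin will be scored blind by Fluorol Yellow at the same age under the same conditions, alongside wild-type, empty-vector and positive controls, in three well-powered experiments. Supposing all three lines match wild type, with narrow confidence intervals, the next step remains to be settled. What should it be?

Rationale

A precise null in three independent lines would first need to be separated from technical failure. Silencing or failed translation is unlikely, because the lines are selected for transcript and protein in roots of the same age and growth conditions as those scored, and the tag is functional. Screening more lines would add little. Insensitive staining or an already saturated signal is addressed by the positive control, provided it shows the expected increase. Whole-root blots do not prove endodermal expression, but 35S is broadly active in young roots, making a promoter change a weak first choice.

The remaining question is whether abundant protein is also active protein. Constitutive expression reproduces only the transcriptional part of salt induction. In saltbush, this factor normally appears in cells that are also experiencing calcium signals, elevated abscisic acid and stress kinase activity. Many stress-responsive factors require phosphorylation, release from a membrane, relief of an inhibitory domain or an induced partner before they work. The native coding sequence retains any such control, and half-strength MS with sucrose supplies no salt stress to release it. An immunoblot would look equally convincing whether the protein were active or dormant.

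The result would therefore establish that expression alone is insufficient in unstressed Arabidopsis seedlings, while leaving a conditional role open. Incompatibility with Arabidopsis promoters or partners is also possible, but investigating that, or engineering an activated variant, would take months, whereas the existing seed can test stress dependence within weeks.

The next step should be to score the same three lines and controls with and without a short, mild NaCl treatment, testing whether the lines gain more suberin than wild type does. Because salt itself promotes suberisation and shortens roots, the dose should leave wild type well below maximal coverage, scored as a fraction of root length. A positive result is far from assured, but this is very probably the most informative experiment available, and it would support sufficiency only in the presence of salt.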